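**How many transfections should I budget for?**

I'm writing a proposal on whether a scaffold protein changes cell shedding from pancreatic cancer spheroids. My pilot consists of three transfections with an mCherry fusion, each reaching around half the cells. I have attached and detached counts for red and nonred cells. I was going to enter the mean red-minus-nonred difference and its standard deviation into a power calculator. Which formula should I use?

**Best answer**

Repeat the pilot with separate mCherry-only spheroids, and size the study on the whole-population difference between those and your fusion spheroids. Nonred cells share contacts and medium with red ones and could carry most of the response. Your present difference might therefore indicate less shedding when the protein causes more, and extra replicates would only make you surer of the wrong sign.

Match spheroid size and transfection efficiency. In each independent run, calculate the fraction detached and subtract control from fusion three times: for all cells, for nonred cells and for red cells. Make the first your primary outcome. The others show which cells are responding.

Let s be the standard deviation of the all-cell differences across runs, and d the smallest change worth detecting. For 80% power at a two-sided 5% level, you need roughly 8 × (s/d)² paired transfections. This runs low for small samples, so finish with a paired t-test power calculator. Try a larger s too, because a small pilot estimates it poorly.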